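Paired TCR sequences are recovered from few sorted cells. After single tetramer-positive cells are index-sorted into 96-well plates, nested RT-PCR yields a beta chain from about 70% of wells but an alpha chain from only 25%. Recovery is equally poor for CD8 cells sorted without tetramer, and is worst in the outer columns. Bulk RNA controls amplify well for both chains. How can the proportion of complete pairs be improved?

The likeliest cause is loss of scarce template during collection and reverse transcription. Alpha transcripts are usually less abundant than beta, so they drop out first, and bulk RNA conceals this. Poor outer columns suggest evaporation or sort misalignment, while the CD8 control clears the tetramer.

Check deposition at all four corners using beads or a peroxidase/TMB drop test. Sort in single-cell mode into 5 to 10 µL of cold, RT-compatible lysis buffer with RNase inhibitor, then seal, spin and freeze on dry ice immediately. Use good foil seals and a heated lid, and fill outer wells with water until the edge effect is resolved.

The other main suspect is an inefficient alpha primer pool. Amplify alpha and beta separately after reverse transcription, confirm V gene coverage, titrate the alpha primers, and try about five extra first-round cycles. Existing cDNA or first-round products from beta-positive wells are worth reamplifying for alpha alone.

To separate these causes, run about 10 pg of T cell RNA in inner and outer wells alongside sorted cells. Failure of RNA only at the edges indicates evaporation, alpha failure throughout indicates primers or RT, and failure only with cells indicates deposition or lysis.

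If pairing remains below roughly 50%, switch to template-switching RT with cDNA preamplification, or to droplet V(D)J sequencing when thousands of cells are available.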